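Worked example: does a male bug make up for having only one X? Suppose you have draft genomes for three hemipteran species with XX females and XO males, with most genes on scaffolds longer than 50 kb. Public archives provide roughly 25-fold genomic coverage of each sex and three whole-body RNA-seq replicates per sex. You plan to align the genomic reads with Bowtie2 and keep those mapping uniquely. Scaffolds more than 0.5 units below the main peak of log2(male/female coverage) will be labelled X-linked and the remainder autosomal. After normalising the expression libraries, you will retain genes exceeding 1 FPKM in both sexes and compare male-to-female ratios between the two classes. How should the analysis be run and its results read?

Your genomic coverage measures copy number, so X scaffolds should sit one log2 unit below the autosomal peak. Expression ratios then measure RNA output. Without compensation, X genes should fall up to one unit below autosomal genes in log2(male/female expression).

Intermediate scaffolds could mix the classes, but 25-fold coverage over 50 kb averages thousands of reads, making sampling noise tiny beside your 0.5-unit margin. Even if a tenth of your X genes were really autosomal, a twofold deficit would only shift from about 0.50 to 0.54. Mimicking compensation would require most calls to be wrong, which is implausible with two clear peaks.

Whole bodies also include gonads, whose sex-biased genes could shift the X ratio independently of dose. Requiring expression in both sexes removes the sex-limited genes, and medians resist the remaining extremes. This can colour a modest departure from parity, but is unlikely to disguise a chromosome-wide halving. The 1 FPKM cutoff itself mainly affects genes near the threshold.

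Run the analysis as planned for each species, confirming the two coverage peaks and averaging normalised replicates within each sex. Divide the median male/female ratio for X genes by that for autosomal genes, and compare the distributions with a rank test. A value near 1 indicates compensation, near 0.5 indicates none, and an intermediate value suggests partial equalisation at the whole-body level. Comparing X with autosomal expression within each sex will help you judge whether balance reflects raised male or lowered female expression.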